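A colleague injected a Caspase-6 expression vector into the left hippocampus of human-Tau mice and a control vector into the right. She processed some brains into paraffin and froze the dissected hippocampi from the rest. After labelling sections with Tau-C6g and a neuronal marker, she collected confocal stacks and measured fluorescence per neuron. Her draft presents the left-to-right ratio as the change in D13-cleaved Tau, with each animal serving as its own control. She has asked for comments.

Pairing the hemispheres controls for differences between animals, but it does not identify what is fluorescing. Tau-C6g labels paraffin sections even from wild-type mice, whose Tau lacks its epitope. The unknown target could supply all the signal on both sides, and neither neuronal colocalization nor a dark no-primary slide rules that out. The draft should call the ratio immunoreactivity, and the cleavage question should move to a denaturing blot.

1. She should homogenize each frozen hippocampus separately in RIPA containing protease and phosphatase inhibitors, and add wild-type or Tau-knockout tissue. The right side provides her Tau-only comparison.
2. The essential standard is about 200 ng of recombinant human Tau treated with 330 ng of active Caspase-6 at 37°C for one and four hours, with untreated portions saved.
3. For a brain control, she should hold human-Tau lysate at 95°C for five minutes and centrifuge it, removing endogenous caspases. The supernatant is acetone-precipitated and redissolved in caspase buffer, and 100 µg is digested likewise.
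4. All controls go on SDS-PAGE beside about 20 µg per hippocampus. Tau-C6g is applied overnight at 4°C, diluted to recognize treated but not untreated recombinant Tau. A light-chain-specific secondary keeps mouse heavy chains from confusing the result.
5. Companion blots should show that digestion removes the Tau12 epitope, which spans the cut, while sparing total Tau.

A hippocampus is positive if it gives a Tau-sized band that epitope-free tissue and untreated recombinant Tau lack. Implicating Caspase-6 further requires more of that band on the left.

An empty lane would not show that the vector failed to cause cleavage. The antibody can miss cleaved Tau from brain even when the standard works, and a blank brain digest would warn of exactly that. The support for this approach is slim and qualitative, and its sensitivity to cleavage in living mice is unestablished.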